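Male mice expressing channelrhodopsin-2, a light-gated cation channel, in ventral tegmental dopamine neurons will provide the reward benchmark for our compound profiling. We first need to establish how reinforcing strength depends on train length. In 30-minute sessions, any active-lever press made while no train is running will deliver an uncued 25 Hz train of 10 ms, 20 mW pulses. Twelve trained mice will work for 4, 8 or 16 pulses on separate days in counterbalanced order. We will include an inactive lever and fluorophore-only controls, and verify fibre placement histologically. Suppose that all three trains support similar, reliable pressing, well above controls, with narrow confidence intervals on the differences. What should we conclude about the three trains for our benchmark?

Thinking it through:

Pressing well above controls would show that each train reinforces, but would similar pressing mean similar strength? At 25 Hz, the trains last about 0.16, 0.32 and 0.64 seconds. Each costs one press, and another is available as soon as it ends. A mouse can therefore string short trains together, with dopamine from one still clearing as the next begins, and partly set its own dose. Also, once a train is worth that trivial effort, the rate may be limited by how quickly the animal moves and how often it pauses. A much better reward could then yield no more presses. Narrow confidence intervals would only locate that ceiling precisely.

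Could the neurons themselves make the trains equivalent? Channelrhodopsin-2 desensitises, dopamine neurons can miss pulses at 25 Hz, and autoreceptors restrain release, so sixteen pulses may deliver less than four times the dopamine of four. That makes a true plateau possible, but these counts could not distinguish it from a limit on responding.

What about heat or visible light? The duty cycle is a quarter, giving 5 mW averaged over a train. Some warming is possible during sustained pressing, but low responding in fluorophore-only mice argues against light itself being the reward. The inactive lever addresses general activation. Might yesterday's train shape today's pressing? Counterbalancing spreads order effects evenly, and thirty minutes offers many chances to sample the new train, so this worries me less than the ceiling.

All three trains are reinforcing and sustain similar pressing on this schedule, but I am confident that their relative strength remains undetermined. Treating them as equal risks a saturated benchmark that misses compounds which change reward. An enforced wait after each train would prevent chaining, but would a mouse keep working across it for a fraction of a second of uncued stimulation? If the gap were too long, all three trains might fail, and I would have exchanged a ceiling for a floor.

Nothing in the set-up tells me where that happens. What has been found experimentally is that the useful window can be narrow. Mice tend to keep pressing across a one-second gap for sixteen pulses, less for eight and hardly at all for four, while gaps of three seconds or longer can depress pressing for every train. This rests on few animals, and some preparations tolerate much longer waits.

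For the benchmark, I would leave the trains unranked and repeat the comparison with a one-second lockout from train offset. A small pilot should come first, lengthening the wait if all rates stay high and shortening it if all collapse. I am sure that equivalence is unproven, and moderately confident that this will separate them.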